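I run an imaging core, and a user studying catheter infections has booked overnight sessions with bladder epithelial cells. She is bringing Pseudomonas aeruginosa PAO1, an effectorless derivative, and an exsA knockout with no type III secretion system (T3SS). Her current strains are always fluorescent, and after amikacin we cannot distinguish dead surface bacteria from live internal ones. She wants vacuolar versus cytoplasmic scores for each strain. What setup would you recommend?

Ask her to prepare two kinds of label. PAO1 and the effectorless derivative are both secretion-competent and should carry T3SS-promoter GFP. The knockout cannot express that, so it alone gets arabinose-inducible GFP.

Inducing all three would clear your background, but it can also cut secretion and cytoplasmic spread. You could get beautiful movies in which PAO1 looks misleadingly like the knockout, even with host death unchanged.

Book a pilot session first, as this is known from just one background and construct. Score PAO1 spread with each label while she checks EGTA-triggered secretion on a density-matched gel, crossing presence of the inducible plasmid with presence of arabinose.

For the main sessions, infect at a multiplicity of 10 at noon. Change to 200 µg/mL amikacin plus propidium iodide at 15:00, and bring the knockout to 1% L-arabinose at 15:30. Acquire hourly from 16:00 until 08:00, scoring position rather than intensity in invaded cells without nuclear dye.

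Her legends should specify that the reporter shows only T3SS-expressing bacteria and therefore underrepresents those in vacuoles.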